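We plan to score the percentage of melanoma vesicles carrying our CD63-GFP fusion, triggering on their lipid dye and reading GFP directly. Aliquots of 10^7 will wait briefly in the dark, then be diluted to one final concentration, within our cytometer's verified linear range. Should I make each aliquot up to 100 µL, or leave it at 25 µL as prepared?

Crowded samples raise fears of several vesicles being read as one event, but your final dilution takes care of that. The less familiar concern is that detection reactions can underperform in a small volume, even with apparently ample reagent. Antibody staining of 10^7 melanoma vesicles can lose about three quarters of the CD63 positives when reduced from 100 to 25 µL.

Although its cause is unknown, that is a failure of antibody labeling, and it requires a staining reaction. You have none. Your fluorophore is part of the protein, and was attached before the vesicle left the cell.

Leave the aliquots at 25 µL and spare yourself a pipetting step. Dilute them as planned, and set the GFP gate with lipid-labeled vesicles from cells lacking the fusion.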